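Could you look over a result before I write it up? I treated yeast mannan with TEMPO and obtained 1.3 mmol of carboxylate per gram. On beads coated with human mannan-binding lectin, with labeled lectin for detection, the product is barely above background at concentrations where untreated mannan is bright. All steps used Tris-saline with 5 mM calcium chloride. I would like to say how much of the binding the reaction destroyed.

Measure the calcium dependence first. At 5 mM, this lectin can underreport carboxylated mannan relative to native, even with calcium in enormous excess over carboxylate. Expect partial recovery at 30 mM and above.

Titrate both samples at 5, 30 and 100 mM CaCl₂, using the same level for capture, washing and detection. In each buffer, divide the oxidized concentration by the native concentration giving an equal unsaturated, blank-corrected signal. Report all the ratios, and make your comparison where they first level off, adding levels if needed. Only that residual gap is beyond rescue by calcium.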